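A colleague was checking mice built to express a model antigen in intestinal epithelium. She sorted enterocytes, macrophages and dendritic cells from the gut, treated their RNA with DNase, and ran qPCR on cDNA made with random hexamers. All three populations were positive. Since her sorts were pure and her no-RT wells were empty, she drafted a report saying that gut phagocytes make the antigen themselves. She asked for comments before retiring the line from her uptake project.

Her conclusion goes beyond the measurement. Her controls address stray cells and DNA, but hexamers copy RNA in either orientation, and both orientations give an identical PCR product. A population containing only antisense RNA could pass every check she ran.

The thymus offers a warning. With ordinary qPCR, RIP-mOVA appears to be expressed in multiple antigen-presenting subsets, including dendritic cells, while RIP-OVAhi appears only in mature medullary epithelial cells. Antisense transcription is a plausible but unproven explanation, and her construct may differ. She needs evidence for her own line and for each strand, which promoter choice and functional assays cannot provide. I recommend the following work.

1. Complete the survey of relevant gut populations, pairing each with the same cells from nontransgenic mice.
2. Assess carryover using the transgene and an epithelial marker such as Epcam. For each, subtract the reference gene Ct, subtract the corresponding enterocyte ΔCt, and calculate 2^(−ΔΔCt). Carryover is unlikely if the transgene greatly exceeds the marker.
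3. Most importantly, return to the RNA, because the existing cDNA cannot settle this by qPCR. Prime one reverse transcription with the reverse primer to capture sense RNA and another with the forward primer to capture antisense. Run a third with enzyme and no primer, and adopt tagged primers if it shows substantial self-priming.
4. Read copy numbers from standard curves and remove that background. List sense copies, S, and their share of the total, S/(S+A), where A is antisense copies.
5. Validate the assay on gut sections by in situ hybridization for sense RNA with epithelial and phagocyte markers.

If the phagocytes contain sense transcript, she should seek a line with verified restriction. If they lack it but stimulate specific T cells without added peptide, she has evidence of uptake. For now, her report should say only that transgene RNA of unknown orientation was detected.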